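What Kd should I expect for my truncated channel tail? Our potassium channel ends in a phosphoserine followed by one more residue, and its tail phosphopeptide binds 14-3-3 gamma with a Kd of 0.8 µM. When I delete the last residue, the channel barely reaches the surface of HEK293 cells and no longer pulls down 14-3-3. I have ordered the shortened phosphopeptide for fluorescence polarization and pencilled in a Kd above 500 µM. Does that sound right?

Expect roughly 2 to 20 µM, which is your parent Kd multiplied by 3 to 25. That could be tighter than a related native tail that works normally. The last residue serves the kinase as well as 14-3-3, so reduced phosphorylation and moderately weaker binding can together look like a knockout in cells. Your synthetic peptide arrives fully phosphorylated and suffers only the binding defect. The multiplier rests on few tails, so confirm it by titration, and measure phosphorylation separately on a phosphate-affinity gel with phosphatase-treated and serine-to-alanine controls.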